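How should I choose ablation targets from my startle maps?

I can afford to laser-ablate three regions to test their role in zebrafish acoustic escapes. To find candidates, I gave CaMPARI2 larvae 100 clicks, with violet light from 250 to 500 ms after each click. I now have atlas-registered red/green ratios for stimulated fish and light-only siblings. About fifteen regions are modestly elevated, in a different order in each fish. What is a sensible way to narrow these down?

Most people would sort by effect size and take the top three, perhaps after repeating with a brighter LED. But your shortlist probably suffers from early illumination, which neither step corrects. CaMPARI2 tends to capture a brief burst best when light starts 500-750 ms after the stimulus, even though the escape is long finished. At your onset, expect weaker enrichment and unstable rankings, so you could ablate the wrong places.

Remap before you ablate. Keep the 100 clicks, spaced about 45 s apart, and slide your 250-ms pulse to start at 750 ms. Experience varies between labs, so confirm that choice with roughly ten larvae at each of 250, 500, 750 and 1,000 ms. Judge by established auditory and reticulospinal areas chosen beforehand.

Also give your controls the clicks, with the light switching off at click onset. That accounts for slow shifts in arousal. Check that they escape as often as the others.

Then convert each regional ratio R to log2(R / median control R), and target regions that score high in nearly every fish.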